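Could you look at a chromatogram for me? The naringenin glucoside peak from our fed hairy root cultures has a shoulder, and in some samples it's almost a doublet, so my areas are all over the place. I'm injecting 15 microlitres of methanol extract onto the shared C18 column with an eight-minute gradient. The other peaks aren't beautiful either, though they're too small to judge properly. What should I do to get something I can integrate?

I can't see the trace here, but my best bet is the injection solvent. Fifteen microlitres of methanol is much stronger than your starting mobile phase, so it carries part of the sample down the column and splits the peak. That would also explain the other poor peaks.

Take one of your worst samples and inject 2 to 3 microlitres. Then dilute some with three volumes of water, spin it and inject 10 microlitres. If the peak sharpens, use whichever gives the better shape, and prepare your standards in the same solvent. To keep the small peaks detectable, dry the extract and redissolve it in a little methanol, then add water to reach 20 to 25% methanol. Check recovery if you also measure free naringenin, which is less soluble.

If the shoulder survives, inject a little pure naringenin or prunin (its 7-O-glucoside) in weak solvent to separate the remaining causes:

- A sharp standard points to two compounds in your extract. Roots can glucosylate different positions, and racemic naringenin gives 2R and 2S glucosides that may partly separate. Try 10 to 35% acetonitrile over 15 to 20 minutes, with 0.1% formic acid, at 35 °C. If you have MS, 433 giving 271 in negative mode on both sides of the peak supports isomers.
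- A misshapen naringenin standard points to the column or plumbing. Remake the inlet fitting, replace the guard and wash with strong solvent. If that fails, borrow another column, since a shared one may have a dirty frit or a void.

If they prove to be isomers that won't separate, integrate the whole cluster with the same limits and baseline in every sample, and report total naringenin hexosides. That may also rescue your existing runs, particularly with UV detection, because solvent splitting largely preserves total area. Check whether the software has been including the shoulder in some samples and cutting it off in others, as that alone could explain much of your scatter.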